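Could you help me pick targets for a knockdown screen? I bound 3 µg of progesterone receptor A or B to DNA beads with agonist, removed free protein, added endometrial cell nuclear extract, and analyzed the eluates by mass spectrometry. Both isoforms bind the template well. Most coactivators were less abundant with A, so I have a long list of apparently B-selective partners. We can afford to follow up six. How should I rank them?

Each intensity reflects what survived extract incubation and washing at one receptor dose. That recovery can decline as receptor increases, even with spare DNA and free protein removed. Your list could reflect real biology, or A could be past its optimum. Evidence for such overloading is limited, but test it before paying for knockdowns.

Keeping everything else fixed, run complete pulldowns with each isoform doubling from 0.06 to 4 µg, plus a no-receptor sample. Blot for an established shared coactivator outside your shortlist, a second known coactivator, retained receptor through a common epitope, and a receptor-independent loading control. Select each isoform's lowest dose that nearly maximizes the first coactivator above background, extending the range if an endpoint wins. Confirm that the second recovers well.

Repeat the proteomics at those doses, however unequal, in three independent pulldowns. Rank candidates using both absolute recovery and (candidate signal − no-receptor signal) / receptor remaining after washing. Spend your six slots on differences that persist at adjacent doses and hold up by chromatin immunoprecipitation.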